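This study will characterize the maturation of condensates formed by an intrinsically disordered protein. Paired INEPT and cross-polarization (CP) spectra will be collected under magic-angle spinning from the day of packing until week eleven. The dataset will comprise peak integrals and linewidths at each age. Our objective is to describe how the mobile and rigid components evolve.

We will model each signal separately, because a coupled conversion model cannot accommodate both increasing. The CP fit will permit solid within the first hours. The INEPT fit will permit a brief decline followed by weeks of growth, continuing after CP saturates.

Growth with narrowing will be provisionally attributed to faster tumbling of residual liquid protein. To test this, we will measure both transverse relaxation times and divide integrals by exp(−tH/T2H − tC/T2C), where tH and tC are the total transfer delays. Because laboratories report mixed outcomes, we will check the pattern in independent preparations.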